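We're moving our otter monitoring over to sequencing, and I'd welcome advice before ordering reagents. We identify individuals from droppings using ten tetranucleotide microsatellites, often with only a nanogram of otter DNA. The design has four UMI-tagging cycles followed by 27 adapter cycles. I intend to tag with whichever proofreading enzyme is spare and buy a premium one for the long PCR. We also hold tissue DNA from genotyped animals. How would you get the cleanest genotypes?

Choose your tagging enzyme first, by measuring its stutter on those tissue DNAs while keeping the adapter enzyme constant. Those four cycles can matter more than the following 27, even before consensus. A slip during tagging can also fill an entire UMI family, so consensus lowers stutter without evening out the enzymes.

Begin with 0.1 U Phusion Hot Start II in 10 µL of its buffer, containing 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA. Anneal for six minutes near 59 °C in each cycle.

For every candidate, check the share of reads assigned to your markers. Then calculate n−1, n+1 and other errors as separate proportions of assigned reads per locus, before and after collapsing families of three or more reads.

Using whatever is spare is risky because Platinum SuperFi II, which shares Phusion's proofreading and also has a binding domain, may double your stutter. Evidence across panels is thin, so trust your otter controls. Tune the adapter enzyme last, and reset thresholds whenever an enzyme or lot changes.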